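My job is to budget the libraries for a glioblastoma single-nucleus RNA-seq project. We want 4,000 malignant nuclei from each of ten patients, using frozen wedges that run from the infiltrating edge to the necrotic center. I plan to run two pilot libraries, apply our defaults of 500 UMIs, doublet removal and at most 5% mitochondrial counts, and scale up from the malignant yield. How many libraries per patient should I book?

The yield I would scale from is a count of whatever passes fixed gates. If real members of a population can lack the property a gate demands, the count runs low, and collecting more never restores the missing kind. Hearing researchers meet this when they test brain responses only at a tone's central frequency: some healthy listeners respond detectably only at a side frequency and get scored as nonresponders.

Here the demanded property is a low mitochondrial fraction. In anaplastic thyroid carcinoma, tissue dying in the patient can yield mitochondria-rich nuclear profiles, many of them malignant, and a 5% limit can take most of a sample. For glioblastoma that is only my suspicion, but these wedges include dying tissue too. I might pay for extra libraries and still underrepresent the cells bordering the necrosis.

I will book after checking this in the pilot. I will choose blocks with RNA integrity of at least 7, save adjacent sections, and filter at about 50%. Then I will subcluster the mitochondria-rich nuclei, looking for lineage markers and tumor copy-number changes, and stain the sections for cleaved caspase-3. If the signal merely tracks poor preparation, the strict limit stands. If identifiable populations coincide with death in the tissue, I will keep them, divide 4,000 by the malignant yield per library with them included, and round up.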